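# Use bare operators for a stronger TetR decoy

In E. coli sensors and inverters, decoy arrays of bare TetR operators change circuit output more than arrays of intact promoters with the same operator count. Swapping designs by site count alone therefore changes your circuit's response. Choose bare operators for a strong decoy, and do not assume a fixed conversion factor between designs. Array length matters greatly: tens of bare operators per plasmid can roughly triple fold induction in an inverter with leaky TetR expression, and a few hundred can flatten either circuit's response.

The two designs are not a like-for-like comparison, because operator spacing and flanking DNA differ along with promoter activity. Transcription initiation may interfere with TetR binding, or the arrangement of sites may be responsible. Adopt the whole bare-operator design, which works either way, since merely inactivating a promoter may not strengthen the decoy.

Stronger decoys have a cost. They can cut an inverter's sensitivity tenfold or more. In a TetR sensor, adding sites raises leak and lowers fold induction. The sensor's half-maximal inducer concentration falls over the first few dozen repeats, but do not assume it keeps falling.

1. Separate operators with varied 10–30 bp spacers, omit sigma factor binding elements, and add a downstream terminator.
2. Build a series of lengths. At about ten plasmids per cell, 10–80 operators per plasmid is a useful starting range for an inverter. Calculate sites per cell as repeats × operators per repeat × plasmid copy number.
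3. Use the empty backbone as the zero-decoy control, because it can itself alter output and growth.
4. Fit sensor output as f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. For inverters, replace Iⁿ in the numerator with Kⁿ. Do not report K for nearly flat curves.
5. Check array length by restriction digest after passaging, since repeat arrays are occasionally lost. Check single-cell variation too, because TetR decoys generally increase noise.

The ranking holds for tetO versus Ptet2 arrays on pSB3K3 in TOP10 cells, in LB at 37 °C, up to 80 operators per plasmid. Promoters remain the right decoy for sigma factors, which bind the promoter itself.

For another repressor or host, bare operators are still the best first bet, but check before relying on the ranking. Run dose-responses for both designs at matched operator count alongside the empty backbone.

For TetR in E. coli, build bare-operator arrays by default and keep the shortest one that gives the response you need.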